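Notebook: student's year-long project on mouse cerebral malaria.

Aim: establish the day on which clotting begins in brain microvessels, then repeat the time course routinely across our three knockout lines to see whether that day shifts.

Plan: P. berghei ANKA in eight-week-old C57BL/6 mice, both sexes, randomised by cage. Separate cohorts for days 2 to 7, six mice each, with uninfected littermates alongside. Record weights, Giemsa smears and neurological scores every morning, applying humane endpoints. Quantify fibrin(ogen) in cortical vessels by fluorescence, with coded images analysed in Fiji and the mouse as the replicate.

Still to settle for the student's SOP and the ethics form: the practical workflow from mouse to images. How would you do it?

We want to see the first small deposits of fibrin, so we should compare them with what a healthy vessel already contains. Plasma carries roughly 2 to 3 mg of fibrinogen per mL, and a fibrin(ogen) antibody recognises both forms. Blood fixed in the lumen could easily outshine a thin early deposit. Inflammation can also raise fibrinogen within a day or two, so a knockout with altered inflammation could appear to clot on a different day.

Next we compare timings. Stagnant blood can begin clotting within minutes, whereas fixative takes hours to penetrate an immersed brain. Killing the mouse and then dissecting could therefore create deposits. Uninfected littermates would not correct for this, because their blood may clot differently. Flushing would reduce both problems, but what else would it remove? A mouse holds roughly 1.5 mL of blood, so a 20 mL flush replaces it more than ten times and leaves only firmly lodged material. We want the day clotting begins, when aggregates may well be drifting, loosely attached or short-lived. If they take days to become stable deposits, our date will be late by that much. Identically flushed littermates would give no warning, and differences between knockouts could reflect how well clots stick.

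Watching the living vessels avoids both washout and clotting after death. Labelled fibrinogen concentrates in aggregates, so counting discrete bright objects also separates clots from a general rise in plasma fibrinogen. We reach only superficial cortex, but cortical vessels are our target.

I would base the SOP and ethics form on two-photon imaging through thinned skull under non-recovery anaesthesia, after intravenous fluorescent fibrinogen and a plasma label, with no heparin. For each daily cohort and its controls, we sample about five sites per mouse and record for 15 to 45 minutes, scoring moving and stationary aggregates separately. Their first excess over controls defines onset. We then perfuse and stain those brains to date stable deposition.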